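Template matching is meant to identify a molecule's shape in high-speed atomic force microscope images. The templates assume that it holds still, although it moves between scan lines. The match accounts for the resulting ragged outline by choosing the wrong shape or an exaggerated tilt.

Software that divides animal tracks into behaviours has a related weakness. If its noise model makes no allowance for occasional extreme readings, it interprets them as changes of behaviour and chops long bouts into fragments. In each case, an untested assumption resurfaces as a false measurement.

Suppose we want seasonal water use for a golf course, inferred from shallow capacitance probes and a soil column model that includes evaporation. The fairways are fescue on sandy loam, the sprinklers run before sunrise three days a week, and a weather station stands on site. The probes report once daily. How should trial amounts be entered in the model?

Every trial amount needs a delivery pattern, which the fit cannot revise. That pattern corresponds to the motionless molecule or the noise model, and its error will emerge in water use. If steady input leaves our simulated turf too dry, the course will look wasteful.

In land surface models, concentrated watering can raise average moisture relative to continuous watering. Just 0.01 cm³/cm³ can shift retrieved irrigation by 20% or more, and treating daily morning pulses as continuous can add half to the total without spoiling correlation. Reports are mixed, and for turf probes this is only a suspicion, so proceed as follows.

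1. Simulate equal water under steady and actual schedules, and compare mean moisture at reporting times.
2. Vary the total to find the moisture change per millimetre.
3. Divide the actual-minus-steady difference by that sensitivity to estimate the error.
4. Enter trial amounts on the controller's days and hours, and confirm that you recover a known synthetic total.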